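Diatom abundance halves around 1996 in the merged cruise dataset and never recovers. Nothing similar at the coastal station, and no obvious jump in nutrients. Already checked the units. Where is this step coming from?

Most likely it comes from the merge, with a different source or method taking over around 1996. Plot abundance by source, laboratory and cruise first, then check these in order:

- Counting or collection may have changed (size cutoff, mesh, preservative, or chains counted instead of cells). If only small or chain-forming taxa drop, suspect this, and calibrate using overlapping samples.
- Renamed taxa may have fallen out of the diatom total, or blanks become zeros. Look for names ending in 1996 and rebuild from the originals.
- Cruises may have shifted season, depth or area. Compare matched months, depths and stations.

Without overlap, analyse the periods separately. Consider a real offshore decline only if the step persists within one consistently sampled source, ideally supported by chlorophyll from the same cruises.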